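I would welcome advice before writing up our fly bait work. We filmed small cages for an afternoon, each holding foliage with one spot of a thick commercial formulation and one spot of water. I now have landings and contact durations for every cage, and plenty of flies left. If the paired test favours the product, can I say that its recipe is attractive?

That conclusion could credit the recipe with a response that a food-free blob would also get. Flies may land and remain on plain agar much more than on water, at times nearly as much as on bait. Your recordings cannot separate these explanations.

Use the remaining flies for two sets of cages. Product beside agar tests whether the recipe adds anything. Agar beside water shows how strongly your colony responds to the blank, an effect that has not been widely checked.

Prepare the blank by melting agar in water without sugar, colouring or preservative. Try 1–2%, adjusting until spots of the product's volume keep their shape all afternoon. Apply it warm, never scalding, to a randomly chosen side, and give the flies a separate drink.

Run paired tests on landings, model duration separately, and give product-to-agar ratios with confidence intervals. Do not derive these from your existing water data, because interest in a blank changes with its neighbour. A nonsignificant difference leaves added attraction unproven without establishing equivalence, and a clear win applies only at close range.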